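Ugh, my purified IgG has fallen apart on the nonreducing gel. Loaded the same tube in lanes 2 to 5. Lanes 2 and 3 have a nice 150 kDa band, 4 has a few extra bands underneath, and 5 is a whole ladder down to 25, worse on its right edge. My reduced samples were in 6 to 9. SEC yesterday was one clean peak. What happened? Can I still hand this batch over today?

Your IgG is almost certainly fine. Reductant from lanes 6 to 9 diffused sideways and partly reduced it in the gel. The same tube looks intact in lanes 2 and 3, and the damage increases towards the reduced samples, right down to the nearer edge of lane 5. Degradation in the tube would show equally in all four lanes.

The ladder is what you get when only some interchain disulfides break: roughly 125 kDa for IgG missing one light chain, 100 for the heavy chain pair, 75 for a half antibody, and 50 and 25 for free heavy and light chains.

So yes, hand it over today, provided it meets your other usual release criteria and the reduced lanes show the expected heavy and light chains. Lanes 2 and 3 are your valid nonreducing result, and the clean SEC peak supports them. Keep the whole gel image in the record, with a note explaining lanes 4 and 5.

If you need a tidy picture for the paperwork, rerun 1 to 2 µg on a gel with no reduced samples, which takes only a couple of hours with a quick stain. Adding 10 to 20 mM iodoacetamide before heating at 70°C for 10 minutes also limits faint fragments formed during preparation. When sharing a gel in future, leave two or three lanes of nonreducing sample buffer between the sets.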